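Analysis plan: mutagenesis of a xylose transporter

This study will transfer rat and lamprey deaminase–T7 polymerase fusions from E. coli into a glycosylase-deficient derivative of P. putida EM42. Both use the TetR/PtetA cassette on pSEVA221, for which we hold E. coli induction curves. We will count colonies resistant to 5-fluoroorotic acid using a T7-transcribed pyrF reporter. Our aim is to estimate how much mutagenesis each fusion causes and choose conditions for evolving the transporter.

Uninduced P. putida cultures may express these fusions as strongly as induced ones, even from a low-copy vector. Using them as negative controls could therefore make an active mutator appear inactive. We expect roughly 1-fold induction, but will verify this because the evidence is limited and other labs obtain regulation from some identically named cassettes.

We will place GFP in our exact cassette and backbone and collect cytometry medians in both species at zero, one and two hours, with zero or 0.5 µM anhydrotetracycline. Induction will be (induced − empty vector)/(uninduced − empty vector). Dose will enter the analysis only if the peaks separate. If they are bright and coincide, exposure time will be counted from plasmid entry.

Mutant frequency will be colonies on uracil plus 5-fluoroorotic acid divided by colonies on uracil alone, corrected for dilution. Each fusion will be compared with polymerase alone in the same repair background, since polymerase itself raises resistance severalfold in these cells. Rifampicin resistance will provide a rough measure of off-target mutation.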